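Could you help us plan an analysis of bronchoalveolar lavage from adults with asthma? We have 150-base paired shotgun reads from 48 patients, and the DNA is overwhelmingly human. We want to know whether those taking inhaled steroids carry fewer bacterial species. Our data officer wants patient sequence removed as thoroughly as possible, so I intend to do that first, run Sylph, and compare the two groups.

Run the steroid comparison under two levels of host filtering, because stringency can be a major determinant of the species count. In nasal material, a very sensitive filter can leave only about a third as many species. Whether lavage loses as much is uncertain, so measure it in your own samples.

Keep the originals under controlled access. Align them to T2T-CHM13 with Bowtie2, first using the end-to-end defaults and separately using `--very-sensitive-local` with mates treated independently. Discard a pair whenever either mate aligns, and profile both outputs identically.

For every patient, calculate 1 − (sensitive richness / default richness). Examine Shannon diversity and evenness too. Rare species go first, so expect the former to fall and the latter to rise, even if abundance plots look unchanged.

Report the steroid effect from both versions. If it appears in only one, describe it as dependent on filtering, since the missing species could be either real organisms or artefacts of human reads.

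Give your data officer the sensitive version for deposition. Finding nothing when you rerun that same filter does not prove anonymity.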